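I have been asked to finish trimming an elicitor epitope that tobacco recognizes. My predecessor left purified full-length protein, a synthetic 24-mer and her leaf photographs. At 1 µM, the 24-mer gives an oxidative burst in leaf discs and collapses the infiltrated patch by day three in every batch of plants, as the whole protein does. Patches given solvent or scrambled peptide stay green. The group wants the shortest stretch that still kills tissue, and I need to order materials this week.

The 24-mer already kills as a free peptide, reproducibly and at a modest dose. That decides my order.

I would worry if it gave a burst but left the leaf green while the parent protein killed. A segment can fail as a free peptide yet kill when attached to His-tagged maltose-binding protein, so in that case I would map death with purified fusions. Here the free format plainly supports the response I need, and I can carry on with synthetic peptides.

I will order stepwise truncations from each end, with purity and mass confirmed. Each goes into leaves at 1 µM, beside the 24-mer and a solvent control on the same leaf. I will score on days two to five in three independent experiments. Once I know how far each end can be cut, I will test a peptide combining both cuts, since deletions tolerated separately may not be tolerated together.

My report will give the shortest free peptide that kills tobacco tissue at 1 µM. The burst could have slightly different boundaries.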